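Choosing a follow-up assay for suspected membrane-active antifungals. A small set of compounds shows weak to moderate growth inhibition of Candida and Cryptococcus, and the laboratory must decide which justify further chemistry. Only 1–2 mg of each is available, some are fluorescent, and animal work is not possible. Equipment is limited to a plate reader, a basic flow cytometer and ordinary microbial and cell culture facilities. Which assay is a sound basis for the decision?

Use a selectivity assay, comparing fungal killing with mammalian cell damage at matched concentrations. Membrane-active compounds often damage both, so confirming permeabilisation alone would not justify further chemistry.

Test twofold dilutions from about 128 µg/mL in 100 µL volumes, with DMSO at or below 1%. Determine MICs in RPMI, then plate for survivors at 2 and 24 hours, since colony counts are unaffected by fluorescence. In parallel, measure haemolysis of 1 to 2% purchased red cells after an hour at 37°C, and 24 hour toxicity in a line such as HepG2 by ATP luminescence, or MTT if the reader lacks that mode. Include vehicle, Triton X-100, amphotericin B and compound-only blanks. Keep serum levels comparable, because protein binding can make a compound look falsely safe. Duplicates should take under 1 mg.

Air testing can underestimate fatty acid or sterol synthesis inhibitors against C. neoformans. This may not apply to your compounds, so check with paired MICs in air and host-like 5% CO2, using serum-free RPMI-MOPS at the same temperature, each with growth controls. If CO2 reproducibly lowers the MIC at least fourfold, report both and judge selectivity on that value.

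Advance compounds whose mammalian IC50 is roughly ten times the MIC or more, with little haemolysis. A three to fivefold window may merit a few analogues, whereas equal toxicity is a reason to stop.

For those that pass, propidium iodide uptake by flow cytometry at 15 to 60 minutes tests the membrane hypothesis, as early uptake suggests direct damage. Include heat-killed cells and treated, unstained cells. If compound fluorescence overlaps, measure ATP leakage instead.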